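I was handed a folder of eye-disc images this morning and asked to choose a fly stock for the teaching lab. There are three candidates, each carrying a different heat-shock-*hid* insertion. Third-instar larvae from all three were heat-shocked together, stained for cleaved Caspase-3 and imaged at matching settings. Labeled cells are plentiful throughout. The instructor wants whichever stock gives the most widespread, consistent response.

Do I need another marker? I would if I were estimating death in untreated discs, which this antibody can miss despite a bright positive control. Then I'd try Dcp-1 on our own controls, without counting on a signal, since labs disagree about it. But these animals all had *hid* switched on, and that abundant, induced death is exactly what I'm ranking. Caspase-3 suits the job. I'll outline each eye field, apply a common threshold and divide labeled area by total area. Then I'll recommend the stock with a high mean and little spread between larvae.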